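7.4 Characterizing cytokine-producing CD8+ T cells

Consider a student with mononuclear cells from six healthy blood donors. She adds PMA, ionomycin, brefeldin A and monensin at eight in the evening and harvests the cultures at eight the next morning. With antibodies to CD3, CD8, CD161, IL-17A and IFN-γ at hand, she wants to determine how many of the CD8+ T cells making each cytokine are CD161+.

Put anti-CD161 in the intracellular cocktail with the cytokine antibodies. Strongly activated cells appear to internalize CD161, so conventional surface labeling scores many of them as negative. After labeling for viability, CD3 and CD8, fix and permeabilize with transcription factor buffers and block Fc receptors. Incubate with clone DX12, which still detects fixed CD161, plus anti-IL-17A and anti-IFN-γ for 30 minutes at 4°C in permeabilization buffer, then wash twice. The signal covers both surface and internal protein. How much returns is poorly established, so check CD161+ frequency against unstimulated cells handled alike.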